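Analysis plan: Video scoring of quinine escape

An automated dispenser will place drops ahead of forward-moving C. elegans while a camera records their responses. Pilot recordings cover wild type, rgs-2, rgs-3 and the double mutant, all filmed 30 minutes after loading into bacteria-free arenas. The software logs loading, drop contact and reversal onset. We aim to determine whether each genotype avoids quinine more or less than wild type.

We will film every genotype at 10, 30, 45 and 60 minutes off food, with wild type alongside at each point. The pilot cannot establish direction, because mutants switch from apparently defective to hypersensitive on different schedules. Singles should switch near 30 minutes, when the double can still look insensitive, and the double at 45–60.

Loading will be staggered, with separate animals for each time. Buffer, 1 mM and 10 mM quinine will each be tested on at least 40 animals per genotype and time, across three days. This resolves differences only to about 20 percentage points. A response is a reversal within four seconds of contact.

For each dose, we will plot the mutant fraction minus the time-matched wild-type fraction, since wild-type avoidance also declines off food. Logistic regression will test the genotype-by-time interaction. Conclusions about suppression or additivity will rest on whole curves.

The expected timings have limited support, so we will extend any curve still rising at 60 minutes and confirm routine filming times with fresh animals.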